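Centrifuging broken yeast cells is meant to reveal which proteins join stress granules. Yet a protein that forms visible clusters under mild heat can miss the pellet while standard markers arrive, probably because its attachment fails during lysis. Crosslinking beforehand can recover it. In general, sturdy components cannot vouch for fragile ones during processing.

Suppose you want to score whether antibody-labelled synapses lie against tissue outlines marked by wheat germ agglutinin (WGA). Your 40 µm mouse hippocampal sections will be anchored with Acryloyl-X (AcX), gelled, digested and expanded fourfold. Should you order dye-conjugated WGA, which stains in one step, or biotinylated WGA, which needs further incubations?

Both labels face a disruptive step before scoring, and the less securely attached will suffer more. Digestion takes the place of lysis, the antibodies are the dependable markers, and WGA is the protein that may go missing. Synapses could then seem to touch nothing. Ordinary crosslinking is an incomplete answer here, since AcX reacts with amines and WGA has few lysines, which probably explains its poor retention.

Neither a bright initial stain nor good antibody survival predicts the expanded WGA signal. Order the biotinylated form and transfer its pattern to something with its own anchors, treating these amounts as starting points.

1. Stain overnight with 5–20 µg/mL biotinylated WGA, then wash.
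2. Apply 10–20 µg/mL acrylamide-modified streptavidin overnight, avoiding free biotin, and wash.
3. Anchor tissue and antibodies with AcX, gel and digest.
4. Wash out the protease, add 1 µM biotin-coupled fluorophore overnight, wash and expand.
5. Since experience varies between labs, include dye-conjugated and no-WGA sections in your first run.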